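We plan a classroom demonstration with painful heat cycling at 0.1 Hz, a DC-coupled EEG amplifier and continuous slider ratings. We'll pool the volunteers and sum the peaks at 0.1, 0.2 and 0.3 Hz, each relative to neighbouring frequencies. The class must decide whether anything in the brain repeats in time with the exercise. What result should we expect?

Most people would worry about filtering away so slow a signal, but your DC-coupled amplifier preserves it.

More interesting is that your sum pools two synchronized processes. That misleads when the total is credited to just one, as when an enzyme's cofactor breakdown is all counted as product although some yields none. Continuous rating can likewise add harmonic peaks and inflate a supposed sensory response.

Your class, however, is asking whether any brain activity follows the cycle. Rating may well contribute, but judging pain and steering a slider are brain activities too. However the total divides between sensing and responding, the answer is the same.

Expect a group sum above background, since painful heat gives a strong fundamental by itself, and add the three peaks as planned.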